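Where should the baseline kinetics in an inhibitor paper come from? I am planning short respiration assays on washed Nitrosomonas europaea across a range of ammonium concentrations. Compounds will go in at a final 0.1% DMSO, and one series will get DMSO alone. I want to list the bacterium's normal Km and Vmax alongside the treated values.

People usually quote the DMSO-only series, but that dose lowers both constants by about a third while still fitting nicely. Run saturating curves with and without DMSO, and compare each constant separately.

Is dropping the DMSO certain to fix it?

It removes the solvent's bias, yes. The shift itself differs between labs, so measure yours instead of applying a correction. Keep judging compounds against DMSO alone. For the normal kinetics, quote the solvent-free fits unless the confidence intervals for both changes lie within a tolerance you set beforehand.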